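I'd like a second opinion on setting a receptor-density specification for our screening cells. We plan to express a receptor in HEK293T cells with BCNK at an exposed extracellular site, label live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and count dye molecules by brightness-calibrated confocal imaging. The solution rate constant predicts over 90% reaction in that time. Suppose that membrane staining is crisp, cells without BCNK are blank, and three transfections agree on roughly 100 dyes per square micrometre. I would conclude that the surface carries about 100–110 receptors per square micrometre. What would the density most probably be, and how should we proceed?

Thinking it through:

The measurement counts dyes, so converting it to receptors requires nearly every surface receptor to carry one. Crisp staining and blank cells without BCNK argue against nonspecific binding. Labelling on ice limits internalisation, and about 100 dyes per square micrometre is too sparse for much self-quenching unless receptors cluster tightly. Truncated products would generally be unlabelled, but they should not count as intact receptors anyway. An exposed site makes steric hindrance less worrying, although cold could slow the reaction.

The larger assumption is that every incorporated BCNK is still reactive. The ring strain that makes bicyclononyne react quickly with tetrazines also makes it susceptible to side reactions, including addition of thiols. Before labelling, it spends many hours in medium, cytoplasm and the secretory pathway. A receptor whose handle has been consumed can still reach the surface but will remain dark. The solution rate constant describes only intact handles, so it cannot establish the fraction of all receptors labelled.

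None of the proposed observations tests that fraction. Omitting BCNK tests specificity, and three transfections would reproduce the same chemical loss. Even a plateau with longer labelling or more tetrazine would show only that the surviving handles had been exhausted.

The true density is therefore probably above 100 to 110 receptors per square micrometre, possibly severalfold, although results differ between labs on whether live-cell labelling falls well short of the solution prediction. The direction is more certain than the size, which these data cannot determine. Treat 100 as a lower bound, and before setting the specification, count surface receptors on the same BCNK-expressing cells by a method independent of the click reaction, such as saturating binding of a calibrated monovalent fluorescent ligand or Fab. Base the specification on that count, and use the measured dye-to-receptor ratio to convert routine tetrazine readings under fixed expression conditions.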